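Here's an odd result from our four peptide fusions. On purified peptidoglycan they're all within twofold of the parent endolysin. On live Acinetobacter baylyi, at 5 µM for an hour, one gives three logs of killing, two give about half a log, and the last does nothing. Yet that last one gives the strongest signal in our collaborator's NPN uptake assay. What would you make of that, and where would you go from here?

The peptides most likely differ in how well they deliver the enzyme across the outer membrane, since catalysis is intact in all four. NPN only reports that a small dye can enter a disturbed membrane. Your inactive fusion may bind LPS so tightly that it disrupts the surface but stays stuck there. Alternatively, it may need different assay conditions, aggregate in the killing buffer, or bind NPN itself and give a false signal.

I'd go in this order:

1. Run NPN with each protein without cells, then with cells in your killing buffer, including the parent and polymyxin B. This checks for artefacts and differences between labs.
2. Incubate each at 5 µM for an hour, spin and measure soluble protein. If it drops, adjust salt or pH.
3. Test all four in 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0, plating at 1, 3 and 6 hours with matched no-enzyme controls. Even salt-free buffer can mask killing, and the best conditions may differ between constructs.
4. Repeat the killing in the best buffer at 1, 5 and 15 µM, with and without 0.5 mM EDTA, including an EDTA-only control. Rescue points to an access problem.
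5. Pellet treated cells and run both fractions on a gel or blot, alongside a cell-free control. Soluble protein that pellets with intact cells supports surface trapping.

Meanwhile, take the three-log fusion forward and rank future constructs by killing across those conditions. If the odd one is trapped, try a less cationic or hydrophobic peptide, or the other terminus.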